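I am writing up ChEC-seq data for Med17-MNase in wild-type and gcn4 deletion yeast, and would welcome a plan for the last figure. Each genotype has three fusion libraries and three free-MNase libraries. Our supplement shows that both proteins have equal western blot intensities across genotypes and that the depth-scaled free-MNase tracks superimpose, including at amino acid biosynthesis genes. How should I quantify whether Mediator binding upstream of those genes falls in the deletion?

A fusion-to-control ratio reports binding changes fairly as long as the control behaves alike in the strains being compared. It misleads when a mutation alters free-MNase expression or cutting, because a larger denominator then looks like lost binding. That situation calls for a reference within each library, such as transcription end sites. Your protein levels match and your control tracks superimpose, so go ahead with ordinary division by free MNase.

Sum the signal in the 500 bp upstream of each transcription start site, taking strand into account, and scale to counts per million. Average the replicates once you have seen that they agree, and leave out windows whose control counts are too low for stable ratios. Calculate log2(Med17-MNase/free MNase) within each genotype, then subtract the wild-type value from the deletion value.

For the figure, plot both genotypes' enrichment across your predefined biosynthesis genes and compare them with a Wilcoxon test. A downward shift supports reduced Mediator association. Cite the supplement in the legend, since it justifies your denominator.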